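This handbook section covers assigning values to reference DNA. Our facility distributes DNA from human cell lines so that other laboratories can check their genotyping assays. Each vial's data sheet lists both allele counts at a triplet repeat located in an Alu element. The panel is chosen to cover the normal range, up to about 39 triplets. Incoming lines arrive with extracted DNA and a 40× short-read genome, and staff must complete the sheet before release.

A sheet filled in from the genome could label a short/long heterozygote as homozygous, making a customer's correct assay appear faulty. Short-read callers can conflict with amplicon results for most longer-allele carriers, even when the repeat is shorter than a read.

1. Take only SNP haplotypes from the genome, because reads spanning long alleles are scarce.
2. Amplify every line by long-range PCR from unique flanks and photograph the gel. Clean-looking calls earn no exemption, since they can conceal dropout.
3. Sequence purified products to about 3,000 nanopore reads across the repeat. This can support both consensus alleles, though the lower limit is unknown.
4. Lock the basecalling model and TRGT boundaries, because changing either can move counts.
5. Compare individual reads with bands and haplotypes, since PCR can stutter or underrepresent long alleles.
6. Verify a subset by capillary sizing before the panel serves as a benchmark. Deep nanopore data can be several units off at other repeats, and only an independent measurement will show how our setup behaves here.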